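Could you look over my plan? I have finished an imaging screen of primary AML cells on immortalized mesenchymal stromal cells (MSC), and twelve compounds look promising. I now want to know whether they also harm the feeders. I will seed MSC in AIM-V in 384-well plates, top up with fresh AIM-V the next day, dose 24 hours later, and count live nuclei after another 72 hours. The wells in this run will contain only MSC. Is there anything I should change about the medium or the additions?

Go ahead with fresh AIM-V and the schedule you describe. Medium choice becomes a concern when primary leukemia cells are added to an MSC monolayer in fresh serum-free medium. The layer can then tear and gather into mixed clumps that spoil the counts, so for those cocultures it is worth suspending the leukemia cells in medium conditioned on MSC for three days. Your wells contain only MSC, and stroma on its own does not suffer this detachment. You have no need to prepare conditioning dishes for this run.

Seed enough cells for a continuous layer with separable nuclei, and top up gently. Give each compound a dilution series covering the concentrations that killed the AML cells, with replicate wells and the same solvent concentration throughout. Include vehicle controls on every plate.

At readout, divide each live MSC count by the mean vehicle count on that plate and fit the curves as usual. If the controls look healthy, read a dose-dependent fall in counts as an effect of the compound on the stroma.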